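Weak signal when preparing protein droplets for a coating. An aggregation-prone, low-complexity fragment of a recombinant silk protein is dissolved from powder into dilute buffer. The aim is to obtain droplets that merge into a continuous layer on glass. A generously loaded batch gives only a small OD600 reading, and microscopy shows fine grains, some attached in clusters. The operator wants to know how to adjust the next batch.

Most people would add powder, taking the low reading to mean that phase separation has barely begun. However, sticky domains can stop growing as tiny droplets when overloaded. Because scattering depends on droplet size as well as number, a batch far above saturation can look almost clear.

Try dilution first. Mix a portion with an equal amount of the same buffer and observe it for several minutes. If the grains swell or the liquid turns cloudier, the batch was probably too concentrated. Merging may require less protein still.

Next, find the lowest concentration that yields droplets and prepare successive doublings from there. Adjust all to one final pH, as the powder may contain purification acid. Examine them equally long after mixing, and select the one with large droplets and the highest share of contacts that coalesce, even if another is cloudier. The usable range may be narrow.

This advice rests on sparse observations of a different protein, so let the series establish whether it holds for silk. If droplets merge freely and keep growing with concentration, adding protein is appropriate.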